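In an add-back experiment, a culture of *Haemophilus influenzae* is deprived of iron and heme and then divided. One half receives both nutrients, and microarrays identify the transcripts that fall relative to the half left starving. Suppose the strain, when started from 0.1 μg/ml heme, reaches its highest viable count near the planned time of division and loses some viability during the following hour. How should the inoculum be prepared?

Every add-back ratio depends on RNA from starved cells, and the condition of those cells traces back to the inoculum. In some strains, too little heme at that stage makes RNA yields erratic by the time viability peaks. Dividing the culture just before the decline does not avoid this, and arrays depend on the same extracts that would be unfit for Q-PCR.

Prepare three independent inocula with 2 μg/ml heme and three with 0.1 μg/ml. Grow them for two hours at 37°C in brain heart infusion containing 10 μg/ml β-NAD, then wash once in phosphate-buffered saline with 0.1% gelatin. Starve about 2 × 10⁷ CFU/ml in heme-free broth with β-NAD and 150 μM deferoxamine. Plate half-hourly until at least 40 minutes after the last sample. At each sampling, check yield, spike-in recovery and *tbp1*/*gyrA* against a replete control, correcting uneven recovery first.

The richer inoculum preserves viability and transcript consistency in sensitive strains, but may lessen the response. Retain 0.1 μg/ml if its RNA is consistent and regulation clear, and otherwise use 2 μg/ml.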